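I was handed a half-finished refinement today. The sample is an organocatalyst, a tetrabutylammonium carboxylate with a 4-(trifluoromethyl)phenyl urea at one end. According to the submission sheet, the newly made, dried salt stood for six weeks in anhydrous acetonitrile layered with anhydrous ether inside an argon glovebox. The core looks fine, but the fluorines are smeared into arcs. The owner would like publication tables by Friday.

I start by reading the growth conditions, because they determine whether I can take the formula at face value. A basic salt with NH para to CF₃ can end up with a carboxylic acid at that position after weeks in wet solvent. Had this come from aqueous ethanol, I would want an omit map and a mass spectrum of the liquor before splitting anything. But it grew in anhydrous solvents under argon, and hydrolysis needs water. I can treat the arcs as everyday rotational disorder.

I will take a second set of three fluorines from the residual peaks and tie the two occupancies to a total of one. I will restrain the C–F distances to be similar, do the same for the F···F distances, and add gentle restraints on the displacement parameters. The bonds should settle around 1.33 Å.

After convergence I will look for leftover density and unreasonable ellipsoids, including in the butyl chains. If all is tidy, I will record the restraints and send the tables with the submitted formula.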